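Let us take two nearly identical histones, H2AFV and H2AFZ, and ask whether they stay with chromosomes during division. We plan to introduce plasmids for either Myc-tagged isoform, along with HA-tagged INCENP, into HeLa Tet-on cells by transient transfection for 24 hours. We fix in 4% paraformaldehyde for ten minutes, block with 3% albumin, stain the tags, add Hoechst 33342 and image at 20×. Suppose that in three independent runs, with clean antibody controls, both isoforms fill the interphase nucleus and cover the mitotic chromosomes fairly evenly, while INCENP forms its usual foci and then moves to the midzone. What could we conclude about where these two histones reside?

The main thing to weigh is whether transient overexpression could produce this pattern. Excess histone can enter sites that the native protein rarely occupies, which could blur local enrichment. To overturn your main observation, though, it would have to put an otherwise absent protein onto mitotic chromosomes. That is unlikely: H2A.Z is a nucleosomal histone deposited throughout much of the genome, so broad coverage is expected at normal levels too. A large unincorporated pool would tend to spread through the cytoplasm after nuclear envelope breakdown. Seeing the same pattern in dim and bright cells would add reassurance from images you will already have.

Resolution sets the other limit. At 20×, promoters and small centromeric domains merge into the surrounding chromatin, so even staining does not imply equal occupancy at every locus. It is quite sufficient, however, to distinguish chromosomes from cytoplasm or midzone. INCENP helps here by showing that your preparation preserves a focal pattern and reveals a protein leaving the chromosomes.

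You could conclude that both tagged isoforms are nuclear in interphase and remain broadly associated with chromosomes during division, with no obvious difference between them at this resolution. Neither follows INCENP to the midzone. This is probably how the native proteins behave as well, although claims about their precise sites or finer differences would need endogenous tagging and higher-resolution mapping.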